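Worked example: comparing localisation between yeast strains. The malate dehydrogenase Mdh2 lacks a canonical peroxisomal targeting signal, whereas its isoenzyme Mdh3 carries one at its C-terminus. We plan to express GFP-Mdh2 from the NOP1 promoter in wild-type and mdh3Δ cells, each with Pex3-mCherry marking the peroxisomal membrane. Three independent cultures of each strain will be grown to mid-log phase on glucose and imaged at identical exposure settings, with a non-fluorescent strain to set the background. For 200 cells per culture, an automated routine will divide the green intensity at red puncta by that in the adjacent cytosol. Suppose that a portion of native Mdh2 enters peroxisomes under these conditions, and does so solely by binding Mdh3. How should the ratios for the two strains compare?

I first wonder whether the fusion will travel as native Mdh2 does. To erase the strain difference, GFP would have to supply its own import route or block binding to Mdh3. GFP has no peroxisomal targeting signal, the import machinery accepts folded complexes, and Mdh3's C-terminal signal is untouched, so neither seems likely. An N-terminal tag should mask the proline degron that promotes Mdh2 destruction on glucose, but that mainly changes abundance, and does so in both strains.

That makes me ask whether a stable, constitutively expressed fusion could swamp the available Mdh3 and hide the puncta in cytosolic fluorescence. Peroxisomes are smaller than the optical resolution, so the contrast will be diluted. Still, their tiny volume means that even a small imported fraction can be locally bright, and several hundred cells per strain should reveal modest enrichment. Deleting MDH3 leaves peroxisomes and Pex3 targeting intact, so I can locate them equally well in both strains.

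I therefore expect a higher ratio in wild type, above one, with green enrichment at the red puncta. In mdh3Δ, GFP-Mdh2 should remain cytosolic and the ratio should fall to about one, or slightly below because the organelle excludes the fusion.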